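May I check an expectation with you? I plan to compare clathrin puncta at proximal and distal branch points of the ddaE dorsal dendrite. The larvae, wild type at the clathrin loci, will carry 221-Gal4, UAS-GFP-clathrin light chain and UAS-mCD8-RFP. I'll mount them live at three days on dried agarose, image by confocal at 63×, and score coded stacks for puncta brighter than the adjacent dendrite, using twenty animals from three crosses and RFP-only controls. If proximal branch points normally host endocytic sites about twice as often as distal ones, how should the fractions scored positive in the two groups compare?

The component most able to do something beyond its intended job is GFP-clathrin light chain, since overexpression might create spots of its own. However, light chain does not build lattices by itself. It joins endogenous heavy chain, whose assembly depends on adaptors, so excess label mostly adds diffuse fluorescence. Artificial clusters would need to be about as common as real sites to flatten the difference substantially. That is unlikely, and both sets of branch points share the same cell and expression level.

The membrane marker and optics raise a second possibility, because thicker proximal junctions hold more fluorescent material and can look brighter. Extra volume, though, produces a broad glow following the RFP outline, whereas a coated structure gives a compact spot. Scoring discrete puncta should largely separate the two, and the RFP-only larvae will expose bleed-through and autofluorescent granules.

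Dried agarose holds the larva by adhesion without anaesthetic, but prolonged mounting could dehydrate or compress it and disturb endocytosis. Over the minutes needed for a stack this should be minor, and branch points tens of micrometres apart experience much the same conditions.

The proximal fraction scored positive should therefore be about twice the distal fraction, for example 60% against 30%, although the absolute values cannot be predicted. Missing some dim or transient sites would lower both fractions while largely preserving the ratio. The comparison is reasonable as planned.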